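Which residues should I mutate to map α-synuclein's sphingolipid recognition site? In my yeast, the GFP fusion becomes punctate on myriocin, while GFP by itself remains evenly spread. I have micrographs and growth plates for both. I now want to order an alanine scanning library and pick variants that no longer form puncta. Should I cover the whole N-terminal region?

Hold the order, because your images do not yet show that there is a recognition site to map. Myriocin also drives inert GFP into puncta if it is anchored to the plasma membrane, and disrupting sphingolipid synthesis can make that GFP toxic. Soluble GFP escapes both effects. Your scan could simply recover variants that no longer bind membranes.

First make GFP ending in the last nine residues of Ras2, and ideally a Ste18 version too. Use your existing vector and promoter. Check for plasma membrane localization, normal untreated growth and abundance close to α-synuclein's. Run these alongside α-synuclein, A30P and soluble GFP, with and without a dose that soluble GFP cells tolerate. Count puncta at about six hours. At about three days, divide each construct's growth on drug by its growth on vehicle.

If the anchored versions become similarly punctate, drop puncta as a readout of recognition. If α-synuclein loses more growth than they do, build the scan around that extra loss. Lipid anchors differ from an amphipathic helix, so resemblance alone does not establish one mechanism.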